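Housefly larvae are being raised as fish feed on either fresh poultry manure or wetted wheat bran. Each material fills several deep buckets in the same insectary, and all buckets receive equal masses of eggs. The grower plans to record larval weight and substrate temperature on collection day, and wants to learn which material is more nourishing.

Record each bucket's core temperature at least daily from the moment it is filled. The reason follows from how weight accumulates. Final weight is starting weight plus every day's gain, and each gain depends on both food and that day's temperature. Substrate temperature equals room temperature plus an excess from microbes and larvae, which rises and falls on each material's own schedule. A cooling bucket and a warming bucket can thus meet on collection day after being far apart. Only the full curves show whether temperatures were comparable. If they differ, attribute growth jointly to the material and its heating.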